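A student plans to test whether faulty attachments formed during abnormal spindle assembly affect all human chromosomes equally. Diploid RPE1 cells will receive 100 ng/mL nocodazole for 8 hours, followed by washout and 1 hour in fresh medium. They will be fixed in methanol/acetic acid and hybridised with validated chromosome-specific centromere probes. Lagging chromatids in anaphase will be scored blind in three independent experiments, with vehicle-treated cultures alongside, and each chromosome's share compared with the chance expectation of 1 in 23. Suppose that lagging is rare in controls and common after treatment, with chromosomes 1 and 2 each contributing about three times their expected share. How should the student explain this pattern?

Each of these chromosomes would account for about 13 percent of laggards, against 4.3 percent expected. With validated probes, scoring bias is unlikely to produce that excess, so the question is which part of the treatment causes it.

Nocodazole washout was established as a source of merotelic attachments largely in cells such as marsupial PtK1, with a few large chromosomes. Using it to compare human chromosomes assumes that the arrest merely collects cells, leaving every chromosome equally intact. Here, cells wait for up to eight hours in a mitosis that normally takes well under one. Prolonged delay can weaken sister cohesion, which then gives way when spindle pulling resumes. Prematurely separated sisters readily misattach and lag, and chromosomes need not be equally susceptible.

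This could be a large effect, since most accumulated cells will have waited for hours, and chromosomes 1 and 2 need only supply about a quarter of the laggards. Vehicle controls cannot resolve it, because they lack both the delay and the spindle disruption. Larger kinetochores might also favour merotely, but chromosome length is a poor guide to kinetochore size.

The student should report that chromosomes 1 and 2 lag preferentially after prolonged arrest and washout, probably in substantial part through cohesion fatigue. The result does not establish that abnormal spindle assembly alone favours them. To separate the causes, release G2-synchronised cells into brief versus long nocodazole treatments, score premature sister separation by chromosome, and strengthen cohesion by depleting WAPL. If the bias shrinks with shorter arrest and WAPL depletion, that supports the cohesion explanation.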